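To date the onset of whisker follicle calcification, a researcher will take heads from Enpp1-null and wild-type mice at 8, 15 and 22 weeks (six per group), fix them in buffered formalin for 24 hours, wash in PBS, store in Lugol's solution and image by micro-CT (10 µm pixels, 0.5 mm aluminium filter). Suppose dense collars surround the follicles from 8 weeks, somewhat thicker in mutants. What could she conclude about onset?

The first question is whether the dense collars are mineral. Ordinary scanning artefacts, such as rings or beam hardening, would not neatly outline each follicle, but the storage solution could. Lugol's contains iodine, which absorbs X-rays strongly and is used to make soft tissue visible in micro-CT. Each whisker follicle is surrounded by a blood sinus and a collagenous capsule, and blood takes up iodine particularly well. Stained follicles should therefore show dense collars whether or not they are calcified. Their presence in wild-type mice fits this explanation.

The greater thickness in mutants could reflect mineral, but it could also reflect differences in capsule size, retained blood or stain uptake. A single-energy scan cannot reliably separate iodine from calcium, and the aluminium filter does not help with that. Unbuffered Lugol's also becomes acidic during storage and can dissolve small deposits, so destaining these heads may not recover the original picture.

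She should store fixed heads in 70% ethanol and scan them without iodine, alongside a hydroxyapatite phantom, then confirm deposits with alizarin red or von Kossa staining of undecalcified sections. Younger animals are needed too, because mineral already present at 8 weeks would show only that onset was at or before that age.

As planned, she can conclude nothing about onset, because the collars do not establish that calcification is present at any of the three ages.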